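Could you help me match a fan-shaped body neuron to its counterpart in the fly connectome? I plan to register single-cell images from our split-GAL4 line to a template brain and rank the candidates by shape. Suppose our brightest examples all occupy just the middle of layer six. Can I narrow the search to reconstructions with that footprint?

Keep the full-width candidates. One split-GAL4 line, and possibly others, shows partial fan-shaped body arbors, reportedly even in types that other lines show whole. Your examples could all share such a distortion. Check whether known layer-spanning types cover less of their layer in your line than in an unrelated one, with the same reporter. Match on soma position, fiber tract and arbors outside the fan-shaped body, then let the identified reconstruction or another driver test the footprint. Filtering by width would assume the answer. For now, carry both partial and full candidates forward.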